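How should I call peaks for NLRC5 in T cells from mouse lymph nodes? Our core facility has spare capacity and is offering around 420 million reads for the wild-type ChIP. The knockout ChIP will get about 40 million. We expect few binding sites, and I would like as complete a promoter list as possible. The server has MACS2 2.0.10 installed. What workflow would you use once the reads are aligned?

Best answer: Don't rely on one run with everything. In this setup, the full library gives only about half as many peaks as random subsets, and it misses true targets. Make five random draws of 30 million ChIP reads. Call each draw and the full library with the same knockout control and defaults (q = 0.05). Find coordinates that recur across draws but are absent from the full call, then check them by ChIP-qPCR against the knockout or in a biological replicate. If they are confirmed, report the subset peaks. Otherwise, use all your reads.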